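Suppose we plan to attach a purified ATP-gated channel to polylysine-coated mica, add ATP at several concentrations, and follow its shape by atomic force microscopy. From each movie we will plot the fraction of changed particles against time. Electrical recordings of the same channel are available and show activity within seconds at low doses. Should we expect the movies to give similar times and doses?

They may not. Rat P2X4 on poly-D-lysine can need minutes and high doses for a shape change that takes seconds under other conditions. Whether another channel does so has to be tested, and the test follows from how the curve arises.

1. A particle is scored as changed only after ATP has reached it, it has responded, and the tip has recorded the result. The observed half-time is therefore a function of several things: T = T(batch, surface, buffer, dose, delivery, scanning).

2. One value of T cannot separate those influences. A coating might restrain subunits or attract ATP, but pH or slow delivery might also produce a delay. More movies in the same conditions only measure the same combination more precisely.

3. To isolate the surface, everything else must be held equal. Split one batch between coated and uncoated mica, and use identical buffer, doses, delivery and scanning. At each dose, calculate R = T(coated) / T(uncoated). A ratio above one by more than the scatter between repeats shows a lag associated with the coating.

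4. The second surface must still hold the protein. A starting point is mica treated with 1 M KCl and 10 mM Tris-HCl, pH 8.0, for 30 minutes at room temperature. This serves for P2X4, with many particles moving, but may fail for another channel.

5. Scanning or movement can also alter a particle's appearance, so each surface needs a no-ATP control.

6. A ratio near one could mean that both samples are slowed. Both must therefore be judged against the independent electrical recordings, for dose as well as time.

If only the coated sample lags, reduce or replace the coating. If both lag, examine pH, delivery and protein activity, and then try a supported lipid bilayer. If the coated sample shows normal kinetics and dose response, keep the polylysine and run the full series.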